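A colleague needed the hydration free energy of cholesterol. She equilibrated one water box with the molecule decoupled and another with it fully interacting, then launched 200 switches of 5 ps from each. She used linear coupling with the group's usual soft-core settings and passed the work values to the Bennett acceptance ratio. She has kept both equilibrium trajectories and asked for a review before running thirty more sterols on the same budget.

The main thing to change is the coupling path. When a molecule this large appears within picoseconds, water lingers inside its soft core and is forced out late. That wastes work and separates the two work distributions, so Bennett's estimate rests on a few rare trajectories.

She should keep soft-core Lennard-Jones and electrostatics and add enveloping distribution sampling (EDS) with a negative s and a moving offset E. With A decoupled, B coupled and β = 1/kT, the potential is

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Trapped water raises ΔU = U_B − U_A above E. Negative s responds by strengthening the coupling, which pulls ΔU toward the moving target and opens the cavity earlier. The customary positive s would weaken the coupling at that moment.

Her steps are as follows.

1. Extract the mean μ and standard deviation σ of ΔU from each saved trajectory, using the energy definitions of the switches. Confirm that singular overlaps do not dominate.
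2. Define E(λ) = (1−λ)μ_A + λμ_B.
3. Take s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), beginning with α = −10.
4. Drive λ linearly both ways, counting the change in E as part of the work.
5. Compare mean dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with her linear runs, and adjust α in short pilots.
6. Apply Bennett's method and add E(1) to the A-to-B result, since the path ends at U_B − E(1).

Each sterol needs its own E and s. She should expect a partial reduction in dissipation, mostly during insertion. If forward and negated backward work values still barely overlap, she should extend the switches to 10 ps or more. The molecular evidence covers only one force field, so her own pilots should decide whether she adopts the change.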